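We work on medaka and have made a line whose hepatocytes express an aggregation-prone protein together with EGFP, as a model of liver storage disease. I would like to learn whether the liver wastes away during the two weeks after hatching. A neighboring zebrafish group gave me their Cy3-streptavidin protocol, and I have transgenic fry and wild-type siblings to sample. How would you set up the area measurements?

Streptavidin reveals the liver through biotin in its cells, so the outline depends on hepatocyte condition as well as organ size. In zebrafish overexpressing UHRF1 in hepatocytes, the stain disappears while the liver remains. Whether your medaka behave similarly is unknown, but such a loss would look just like wasting.

Stain both genotypes together, avoid peroxide, and make sure EGFP survives processing. Photograph both channels in a consistent orientation at each age. If streptavidin fills every liver throughout, use it for everything.

If green tissue goes unstained while siblings stain normally, keep those fry. Find an earlier age when transgenics show both signals, and outline each liver independently in each. Average ln(EGFP area / Cy3 area) and exponentiate. The confidence interval should sit close to one relative to the wasting you care about, and the log ratios should not change with size.

Given agreement, measure transgenics by EGFP and siblings by Cy3 at all ages. Otherwise, turn to histology. Section some older fry regardless, since EGFP may miss dedifferentiated tissue, and report lost staining separately from area.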